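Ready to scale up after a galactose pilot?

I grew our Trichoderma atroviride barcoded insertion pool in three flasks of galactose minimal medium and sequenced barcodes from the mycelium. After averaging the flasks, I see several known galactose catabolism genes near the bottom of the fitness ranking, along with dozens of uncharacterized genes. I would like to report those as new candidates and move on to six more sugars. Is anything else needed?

Barcode counts from mycelium come from hyphae that grow and fuse without separating and remixing. They may therefore largely reflect which germlings got lucky. Strong pathway defects can still show up, so your known genes do not validate the others.

Plot the flasks' gene scores against each other. Correlations around 0.1 would be unsurprising, while harvesting fresh spores from agar can bring them to roughly 0.6. That expectation has a slim evidence base and no proven mechanism, so repeat galactose on plates and check before expanding.

Split freshly collected conidia among a starting sample, 1% galactose minimal plates, and 1% glucose minimal plates. Allow about 84 hours at 28 °C, then sequence the well-mixed new conidia from each replicate. Gene fitness is the mean of log2(final barcode frequency / reference frequency). Demand values below −1.5, and fitness over standard error below −3, using both the starting sample and glucose as references. Glucose screens out general conidiation defects.

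Favour candidates with several insertions or support in both formats, and test them singly.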